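How much does passing a quality test tell you? Plasmid DNA carrying no therapeutic gene can pass the standard test for bacterial endotoxin and still slow tumours in mice. An extra detergent wash removes most of that activity, which probably belongs to an immune stimulant that the test cannot see.

Preparations of the blood protein alpha-1-antitrypsin can agree in concentration and buffer, yet only some prompt cells to release something that quiets inflammation. A reactive chemical group, exposed by certain purification methods, probably explains it. Both materials meet their specifications while something unmeasured shapes the result.

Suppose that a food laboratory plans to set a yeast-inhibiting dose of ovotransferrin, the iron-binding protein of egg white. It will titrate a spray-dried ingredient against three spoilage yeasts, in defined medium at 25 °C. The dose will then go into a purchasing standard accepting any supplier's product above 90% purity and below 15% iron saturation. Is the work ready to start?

This standard also treats agreement on a few tests as agreement in activity. Purity and saturation take the place of the endotoxin result and protein concentration, and what they may miss is partial breakdown of the protein. If fragments strengthen the tested ingredient, a purer replacement could pass inspection and let yeast grow.

For ovotransferrin that remains a suspicion, drawn from its relative in cow's milk. Lactoferrins with similar spare capacity for iron can differ greatly in potency. Intact material can remain about 16-fold weaker than fragment-rich powder even when it holds less iron, probably because some fragments outperform their parent. The powder's activity can outlast dialysis and still be erased by iron, which makes iron capture look like the whole explanation.

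The laboratory should first add an unrelated, largely intact product. Since any fragments might be useful, it should measure them before considering a cleanup, using gels loaded with 2 and 100 μg per lane. It should then test both products as supplied, iron-depleted and iron-loaded. If the depleted portions repeatedly differ by more than twofold, the standard needs a yeast inhibition test for every lot.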